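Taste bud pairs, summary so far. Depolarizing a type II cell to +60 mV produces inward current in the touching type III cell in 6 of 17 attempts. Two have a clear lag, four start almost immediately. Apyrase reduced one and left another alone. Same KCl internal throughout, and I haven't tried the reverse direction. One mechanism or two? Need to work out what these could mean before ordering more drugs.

I can't claim two mechanisms yet. My best bet for the fast responses is potassium leaving the KCl-filled type II cell and accumulating around its neighbour, with gap junctions next. A failed presynaptic seal could mimic either by letting the step drive potassium straight out of the pipette. The lagged ones could be ATP released through CALHM1/3, or slower potassium buildup at a looser contact. One apyrase effect could just be rundown.

Before ordering anything, I'll do the following:

1. Check the existing traces, starting with the type II current before leak subtraction. I'll exclude sweeps with a huge holding current, no membrane capacity transient and a straight current-voltage line through the origin. In intact pairs, a response that tracks presynaptic outward current suggests potassium, a square copy of the step suggests coupling, and spikes only at the edges suggest crosstalk. I'll also check whether the apyrase-sensitive response lagged.
2. Step each cell from −70 to −120 mV, averaging 20 to 50 sweeps. Sustained transfer, especially both ways, indicates gap junctions.
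3. Replace presynaptic potassium with NMDG or caesium plus TEA, which should suppress accumulation while sparing ATP release. This also removes pipette potassium ejection, so it can't replace the seal check. With only 6 of 17 responding, repatching a proven pair beats collecting new negatives.
4. Repeat apyrase with washout and a heat-inactivated control, then puff 10 to 100 µM ATP to see whether the type III cell produces a matching current.

If potassium replacement removes both kinds in intact pairs, one mechanism will do. If lagged responses survive and are reversibly apyrase-sensitive while fast ones vanish or prove electrical, I have two, and purinergic antagonists are worth buying.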